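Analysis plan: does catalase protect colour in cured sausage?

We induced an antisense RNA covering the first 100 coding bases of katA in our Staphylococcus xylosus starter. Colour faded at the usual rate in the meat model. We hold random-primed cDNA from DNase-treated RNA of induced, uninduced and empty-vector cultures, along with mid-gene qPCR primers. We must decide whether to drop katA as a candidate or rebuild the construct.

The decision will rest on an amplicon straddling the antisense boundary, with primers near +20 and +180. Mid-gene primers alone could condemn a working construct, because RNA can be lost at the paired site yet persist downstream. Two inside primers would also amplify the antisense and plasmid.

If the straddling signal falls strongly, we will keep the construct. Either way, we will assay catalase activity before dropping the gene or rebuilding. Evidence for such local loss is limited and mixed, so we will check by reporting both amplicons separately.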